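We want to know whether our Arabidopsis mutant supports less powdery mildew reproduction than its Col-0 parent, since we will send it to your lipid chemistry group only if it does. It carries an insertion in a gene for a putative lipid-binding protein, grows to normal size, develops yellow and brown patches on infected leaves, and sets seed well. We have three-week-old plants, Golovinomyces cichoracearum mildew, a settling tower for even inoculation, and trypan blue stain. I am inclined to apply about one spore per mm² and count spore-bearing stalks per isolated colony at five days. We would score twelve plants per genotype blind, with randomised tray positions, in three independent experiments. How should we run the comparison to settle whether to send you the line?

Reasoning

Stalks per isolated colony at five days measure how well a single founder begins reproducing on an otherwise lightly challenged leaf. Trypan blue shows these structures clearly, and one spore per mm² keeps most colonies separable. Blind scoring, randomised positions and 36 plants per genotype should handle observer bias and noise, provided colonies are averaged within plants and experiments are treated as blocks. Normal plant size also makes a gross developmental explanation unlikely.

The larger assumption is that early, isolated colonies represent reproduction over a whole infection. The yellow and brown patches suggest that infection triggers chlorosis and cell death in this mutant. Powdery mildew feeds only on living cells, so such a response could sharply cut spore production. However, it may develop only after several days, or once enough neighbouring cells are attacked. At five days, stalk formation is just getting under way, and sparse colonies may not yet have provoked any damage. Both genotypes could then score alike even though the mutant yields far fewer spores under heavier infection, and the line would be wrongly withheld.

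The patches cannot settle the matter themselves, since tissue might die after the fungus has already reproduced freely. Simply increasing the dose would also defeat the proposed count, because merged colonies cannot be scored individually. Spores washed from whole leaves avoid that difficulty and capture establishment, growth and sporulation together. Expressing them per fresh weight would mislead if browned leaves dry out, so leaf area is the safer denominator.

The sparse five-day assay carries a real risk of a false negative, although dependence on dose or timing is plausible rather than certain. Use the tower to apply a heavy, even inoculum sufficient to produce the patches, and count washed-off spores per leaf area at about eight to ten days, keeping the planned replication and blinding. Sample leaves by predetermined position, regardless of symptoms. Send the line if its yield is consistently below that of Col-0.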